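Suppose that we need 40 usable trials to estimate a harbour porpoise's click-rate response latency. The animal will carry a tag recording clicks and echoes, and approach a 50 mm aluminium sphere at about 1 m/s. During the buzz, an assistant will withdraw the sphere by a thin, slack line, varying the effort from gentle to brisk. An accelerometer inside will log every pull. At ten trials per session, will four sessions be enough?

A trial is usable only if its stimulus can be timed, and here the force passes through a loose connection. Such a connection produces preliminary motion, which an attached instrument may detect although the subject has no cue yet. Timing from that motion introduces a bias that replication cannot reduce.

In this case the line tightens and turns the sphere before carrying it off. The echo hardly changes, so the porpoise is probably unaware of the pull. Acceleration can begin about 100 ms before the range reverses, roughly the length of the response latency. Forty trials timed from the accelerometer could thus give a precise estimate that is twice too long.

Time zero must instead come from the porpoise's own echogram, the plot of echo range for successive clicks. It lies at the apex of the V where the closing range begins to open. A sharp V requires the sphere to outrun the animal, so gentle pulls may yield nothing usable, and four sessions leave no room for losses.

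Have the assistant pull briskly, well above 1 m/s. Build echograms after the first session, discard rounded or hidden turns, and schedule from the fraction retained: if half survive, book eight sessions. For each retained trial, pick the apex by hand, which can be accurate to about 10 ms, and use the accelerometer to report the strength of the pull.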